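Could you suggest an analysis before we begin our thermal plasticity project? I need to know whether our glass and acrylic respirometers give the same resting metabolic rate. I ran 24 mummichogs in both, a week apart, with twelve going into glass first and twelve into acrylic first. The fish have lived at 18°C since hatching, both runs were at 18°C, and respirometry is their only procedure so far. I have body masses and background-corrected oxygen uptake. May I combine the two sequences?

Yes, combine them. I would hesitate if the fish had moved between warm and cold acclimation, because previous warmth or heat tolerance trials can leave cold metabolism lowered for weeks, and balancing sequences cannot cancel an effect that runs one way. Your animals have only known 18°C, so they have no such history.

Use the standard crossover analysis. Calculate log(glass/acrylic) for each fish's rates, average within each sequence, and then average those two means, which cancels any shared week effect. Build a confidence interval from the pooled within-sequence variance, back-transform, and judge whether the ratio is close enough to one for your purposes.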